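## Opaque zones can hide phage hosts

Some clinical *Klebsiella pneumoniae* isolates give an opaque zone in a phage spot test and no plaques on dilution, yet raise the phage titre in broth. Scoring them as non-hosts underestimates host range. Most zone-only isolates show no rise, however, so a zone alone does not show productive infection.

One possible explanation, not established, is that the phage makes progeny but spreads too poorly through the lawn to form plaques. Alternatively, broth may enrich a rare mutant or a phage that escaped restriction, or the isolate may release a resident prophage. The rise would then not reflect growth of the bulk stock.

## Test zone-only pairs in broth

A broth test finds amplification that spotting misses. It costs a day's culture and titration for each phage and isolate pair.

1. Infect exponential-phase cells in LB at 0.1 phage per cell, and record the starting titre.
2. As sensible precautions, include phage in cell-free medium, phage with its propagation strain, and the isolate alone.
3. Incubate for 24 hours at 37 °C, shaking at 110 rpm.
4. Remove the cells and titrate on the propagation strain.
5. Compare final and starting titres in independent repeats. Rises can be under tenfold, so a reasonable criterion is a reproducible increase beyond titration error and any change in the cell-free control.

If the propagation-strain control fails to amplify, repeat the test. If the isolate alone yields plaques, identify the progeny before scoring.

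## Optional check for adapted phage

If it matters whether the phage changed, spot dilutions of recovered phage and original stock on the isolate at matched titres. If only recovered phage gives plentiful plaques, report it as adapted phage. If neither does, keep the broth result but leave its cause open, because poor spread, a non-plaquing variant and a prophage released only on infection all look alike here.

## Where the broth test applies

This behaviour occurs with several phages on clinical *K. pneumoniae* under the conditions above. Whether it extends to other species, media or isolates showing no zone is not established. Being a host does not guarantee that the phage suppresses growth, which requires separate killing curves.

## Deciding host status

Plates are enough when plaque counts approach those on the propagation strain, or when you are choosing a lawn for titrating the stock.

For host range, test every zone-only pair in broth. If the titre rises, a workable approach is to count the isolate as a host, listed separately as "amplifies in broth". If it does not, report "no amplification detected under these conditions" and leave the pair out.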